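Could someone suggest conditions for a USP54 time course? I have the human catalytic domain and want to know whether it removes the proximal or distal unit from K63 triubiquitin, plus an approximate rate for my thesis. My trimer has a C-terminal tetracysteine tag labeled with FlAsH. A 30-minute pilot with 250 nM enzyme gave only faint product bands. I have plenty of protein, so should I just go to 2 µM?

Hold off on 2 µM and change the dye. USP54 is impaired by FlAsH, so your pilot probably undersells your protein. More enzyme would brighten the products while leaving an artifact in your thesis. The arsenical might interfere with the catalytic cysteine or zinc sites, but that is unproven, and you cannot count on desalting or a correction factor.

You can get a rough rate today from unlabeled trimer. To identify the bond, rebuild with TAMRA:

1. Make a ubiquitin with its last glycine swapped for a short tail that has just one cysteine. It can only end up proximal.
2. Mix it in tenfold excess with 180 µM K63 diubiquitin, plus E1, UBE2N/UBE2V1 and Mg-ATP. Leave it at 37 °C until the dimer is gone, and collect your trimer by cation exchange.
3. Give it an hour at room temperature with 1.1 equivalents of TAMRA–maleimide in PBS and 1 mM TCEP. Quench using 5 mM DTT, then dialyze and gel-filter.
4. Settle your enzyme concentration on unlabeled trimer, and check on a Coomassie gel that the TAMRA version keeps pace under matching conditions. Don't skip this. If it falls behind, try undyed tagged trimer, and unlabeled trimer spiked with dye, to see what is responsible.
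5. Try 300 nM enzyme against 3 µM chains in PBS with 5 mM DTT at room temperature. Take points from 1 to 60 minutes, shifting earlier if you miss the start.
6. Run a 4–12% Bis-Tris gel, image the TAMRA, and stain afterward.

You should see glowing monomer and dark dimer first, meaning that the proximal unit came off. Glowing dimer at early times would mean the distal one did. The dimer will build up because USP54 cuts it more slowly. For your number, fit the fraction of intact trimer to exp(−k_obs·t) and call it an apparent rate.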